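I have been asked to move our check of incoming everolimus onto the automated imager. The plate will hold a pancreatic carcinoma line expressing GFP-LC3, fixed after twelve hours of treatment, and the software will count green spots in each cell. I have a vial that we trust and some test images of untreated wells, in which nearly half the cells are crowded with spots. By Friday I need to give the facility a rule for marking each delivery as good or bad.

My first thought is to pass anything that raises the count above vehicle. But those crowded untreated cells bother me. The imager sees only autophagosomes that have not yet been destroyed, and their number is roughly formation rate divided by clearance rate constant. If basal flux is high, good drug could speed clearance enough to empty the cells, and my rule would reject it.

So the trusted vial must set the direction first, at our dose, time, medium and subconfluent density. I will plate vehicle, drug, chloroquine and both together, score at least 200 cells each for the percentage with more than 20 spots, and watch viability. Three or more independent runs will give limits for the treated-to-vehicle ratio.

If the reference lowers the count, a delivery must lower it within those limits, chloroquine must prevent the fall, and companion blots without chloroquine must show less LC3-II and loss of phospho-S6. A failed reference, or no accumulation with chloroquine alone, voids the plate. The evidence for such falls comes from one renal line at a high dose, so ours may still rise.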